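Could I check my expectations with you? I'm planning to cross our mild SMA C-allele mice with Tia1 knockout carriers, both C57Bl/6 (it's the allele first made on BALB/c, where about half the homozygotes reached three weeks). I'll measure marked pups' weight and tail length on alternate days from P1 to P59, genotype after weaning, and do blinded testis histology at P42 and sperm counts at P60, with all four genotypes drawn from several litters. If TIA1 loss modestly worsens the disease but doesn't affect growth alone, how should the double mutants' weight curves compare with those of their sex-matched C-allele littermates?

C-allele mice have mild disease and generally survive well, so weight has room to reveal a modifier. I do wonder about those early knockout deaths, since losing the smallest double mutants would flatter their curve. But that figure came from BALB/c and needn't carry over to C57Bl/6. To hide the effect, deaths would also have to pick out the worst-affected SMA pups, and substantial losses would show in your marked-pup records and genotype ratios.

So I'd expect the double mutants to start at similar weights, gain more slowly and run modestly below their sex-matched C-allele littermates, with individuals overlapping. Tia1 knockouts alone should track wild type.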